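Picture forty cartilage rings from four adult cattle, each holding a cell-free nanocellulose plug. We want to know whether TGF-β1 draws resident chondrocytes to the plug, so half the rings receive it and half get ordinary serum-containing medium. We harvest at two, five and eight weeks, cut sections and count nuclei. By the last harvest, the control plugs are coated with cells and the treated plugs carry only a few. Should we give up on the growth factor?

Not until we ask how those cells got out. Over weeks in a dish, cartilage sheds its thin surface layer, the lamina splendens, and the loosened matrix appears to free chondrocytes. Protect that matrix and fewer escape. Our controls may be winning because they are falling apart.

So take two readings, blind, from every vertical section. Count the cells on the plug, and grade the entire articular surface: 0 for smooth, 1 for lamina splendens lost, 2 for moderate superficial erosion, 3 for complete surface loss. Freshly fixed rings show what preparation alone did.

Average within each ring and plot both readings by treatment and week. Compare counts overall, then at similar grades and times. Fewer cells beside a smoother surface suggests protection and leaves attraction open. More cells with no extra erosion favors recruitment, though division may contribute. If the grades hardly overlap, you cannot separate attraction from release.

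This rests on an association, the matching is unvalidated, and other labs report mixed results. Check whether counts follow erosion across your own animals.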